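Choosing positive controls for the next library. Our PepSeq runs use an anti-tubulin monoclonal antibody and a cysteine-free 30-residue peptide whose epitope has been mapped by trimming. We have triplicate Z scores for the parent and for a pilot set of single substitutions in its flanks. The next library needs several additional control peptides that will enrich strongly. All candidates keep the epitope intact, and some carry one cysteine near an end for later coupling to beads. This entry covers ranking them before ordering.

1. Rank cysteine candidates below the parent. Dimerisation might seem to promise avidity, but a lone cysteine tends to lower enrichment, even far from the epitope.
2. Estimate their scores by multiplying parent Z by the pilot's median ratio of flanking cysteine-variant Z to parent Z. Measure this locally, because evidence across antibodies is thin.
3. Give other flanking substitutions wide uncertainty, using their pilot spread. They can move Z substantially either way, with no consistent trend by amino acid.
4. Assay the finalists, because an intact epitope does not guarantee strong enrichment.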